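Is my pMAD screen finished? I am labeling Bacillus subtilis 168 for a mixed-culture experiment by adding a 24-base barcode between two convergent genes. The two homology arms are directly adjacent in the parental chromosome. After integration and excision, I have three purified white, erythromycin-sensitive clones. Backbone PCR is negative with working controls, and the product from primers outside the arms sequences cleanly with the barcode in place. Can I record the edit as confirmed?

Your arms are directly adjacent in the parent, which means this edit removes no DNA. You can record it as confirmed.

The same screen would leave a question open if you were making a knockout. During pMAD deletion, some clones can pick up a copy of the target gene at another position while still showing a perfect junction and losing the vector. A knockout claims that a sequence is gone from the entire genome, so it also needs a controlled PCR with both primers inside the deleted stretch.

Your claim is that a sequence is present at one chosen site, and you have examined that site directly. There is no deleted stretch to place primers in, and no supposedly missing gene whose survival could mislead you. The outside primers establish the chromosomal position, the clean read establishes the barcode, and the backbone PCR agrees with the plates that the plasmid has gone.

Freeze all three clones, keep the traces with the strain records and carry on with your mixed-culture experiment.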